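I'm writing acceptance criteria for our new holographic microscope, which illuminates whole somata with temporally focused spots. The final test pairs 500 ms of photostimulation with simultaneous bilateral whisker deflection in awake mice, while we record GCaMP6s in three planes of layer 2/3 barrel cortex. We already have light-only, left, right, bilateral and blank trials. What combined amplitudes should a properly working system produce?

Set separate expectations by cell class, because a healthy circuit can make good optics look uneven. Whisker input recruits inhibition, yet the neurons it drives well still reach about the sum of their separate responses. A blanket discount would make them look overstimulated, while plain addition would make the remaining targets look poorly illuminated.

First, obtain side preference from the area under the ROC curve (AUC) for left versus right trials. Score responsiveness as 2 × AUC − 1 for stimulus versus blank.

Next, use other trials to measure each class's light response P and bilateral response S. Expect P + S for highly responsive contralateral cells, and about P + S − 0.1 ΔF/F for untuned and ipsilateral cells. If P is 0.32, a driven group with S = 0.18 should reach 0.50, while a silent group should drop to about 0.22.

Finally, calibrate before fixing tolerances, since the 0.1 has a narrow evidence base and your illumination may change it. Interleave light, whisker, combined and blank trials, subtract the combined response from P + S, and check that this shortfall approaches zero as responsiveness rises.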